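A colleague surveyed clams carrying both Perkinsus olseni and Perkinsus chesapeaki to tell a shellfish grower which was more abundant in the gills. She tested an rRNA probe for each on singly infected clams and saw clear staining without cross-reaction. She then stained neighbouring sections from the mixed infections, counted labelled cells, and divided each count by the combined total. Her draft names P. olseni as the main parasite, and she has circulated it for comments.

The slides establish that both species are present, but they do not yet support a ranking. A probe that performs well in controls may label only some of its targets in a doubly infected clam. Sparse P. chesapeaki staining could therefore reflect the probe, and her percentages would still total 100.

The essential addition is a Perkinsus-wide probe on an adjacent section from every clam, as the deficit may appear in some and not others. She should compare its cell density, G, with the P. olseni density, A, and the P. chesapeaki density, B, over the same gill regions. Duplicate genus sections will show what disagreement chance produces.

Her percentages can stand wherever A + B agrees with G. Sums well above G suggest cross-hybridization or poor genus staining. For sums below G, she should tabulate 1 − (A + B)/G as unassigned, without splitting it proportionally. P. olseni then accounts for between A/G and 1 − B/G, and her conclusion holds only if the lower figure is comfortably over half.

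These limits are untested arithmetic, and they presume equal genus-probe detection and no third Perkinsus species, which sequencing could help check.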